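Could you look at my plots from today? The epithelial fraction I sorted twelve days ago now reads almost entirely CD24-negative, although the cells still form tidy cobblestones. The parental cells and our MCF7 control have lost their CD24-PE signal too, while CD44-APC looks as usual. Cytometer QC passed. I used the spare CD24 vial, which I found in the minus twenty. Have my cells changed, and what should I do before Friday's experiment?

Your cells are very probably fine, and the spare antibody is the culprit. Freezing damages PE conjugates, which belong at 2 to 8 °C. I can't see the plots here, but losing CD24 in MCF7 and the parental cells too, with normal CD44 and cobblestone morphology, points to failed staining.

Borrow or order a refrigerated vial today, ideally the same clone. Stain MCF7 with each vial side by side at your usual dilution, include an unstained tube, and stain your sorted cells with the good vial. If only the good vial works, discard the spare and disregard today's CD24 data.

If both fail, check the PE channel assignment, voltage and compensation against your last good run, since QC won't catch a wrong template. Antibody capture beads with any working PE conjugate will test those settings. Only if MCF7 recovers while your sorted cells stay negative would I suspect a real change and consider re-sorting.

Keep the cultures on schedule and go ahead on Friday once staining is restored. If a replacement won't arrive in time, use CD24 in another compatible colour, with a quick titration and fresh compensation controls. It's also worth checking whether any other PE or APC conjugates went into that freezer.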